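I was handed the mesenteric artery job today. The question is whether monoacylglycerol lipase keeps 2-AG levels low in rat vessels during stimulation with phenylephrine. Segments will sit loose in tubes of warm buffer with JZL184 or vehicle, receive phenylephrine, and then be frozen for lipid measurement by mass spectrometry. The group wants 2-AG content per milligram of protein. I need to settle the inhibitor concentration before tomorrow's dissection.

Most people would reach for 1 µM JZL184, and I think that is right here. I would hesitate if I were measuring relaxation, because concentrations above 300 nM reportedly lower tone in these arteries and could imitate an enhanced 2-AG response. But my readout is lipid content, so there is no fall in tension to misattribute. Thorough inhibition is what I need. I will preincubate paired segments with 1 µM or matched vehicle for 40 minutes, stimulate and freeze them, and compare 2-AG plus its isomer 1-AG.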